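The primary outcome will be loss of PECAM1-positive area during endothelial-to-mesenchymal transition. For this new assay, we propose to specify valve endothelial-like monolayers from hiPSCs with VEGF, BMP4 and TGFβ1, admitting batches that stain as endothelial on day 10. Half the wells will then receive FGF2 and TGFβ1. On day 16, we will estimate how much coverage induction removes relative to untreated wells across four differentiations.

A hasty estimate could understate the loss, because monolayers specified this way can turn mesenchymal by day 16 without induction. Since results differ between labs, batch acceptance will rest on PECAM1, NFATC1 and ACTA2 in untreated day-16 wells, compared with day-10 and induced cells. An established recipe whose markers held would be retained, but we have none. We will therefore make progenitors in E6 with Wnt3a/BMP4 followed by FGF2/BMP4, specify with 100 ng/mL VEGF alone, and maintain controls in that medium. We expect largely endothelial controls and will analyse batches that have them.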